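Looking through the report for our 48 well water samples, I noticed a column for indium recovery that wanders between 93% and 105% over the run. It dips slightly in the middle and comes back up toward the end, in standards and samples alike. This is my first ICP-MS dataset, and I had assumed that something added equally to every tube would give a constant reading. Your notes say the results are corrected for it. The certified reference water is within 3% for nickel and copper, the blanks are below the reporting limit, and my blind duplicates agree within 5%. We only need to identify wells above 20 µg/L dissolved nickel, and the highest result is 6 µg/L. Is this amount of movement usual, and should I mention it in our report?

Yes, that amount of movement is entirely usual, and 93 to 105% indicates a stable run. For comparison, EPA Method 200.8 allows internal standard responses of 60 to 125%.

Every tube does get the same amount of indium, but the instrument's sensitivity shifts as temperatures change, pump tubing relaxes and deposits form on the cones. Indium is there to track those shifts so that they can be corrected. Because standards and samples dipped together, this is ordinary instrument drift rather than something in your well water.

Your reference water, blanks and duplicates show that the corrected results are sound. Even an uncorrected 7% shift would move your highest nickel result by only about 0.4 µg/L, leaving it far below 20 µg/L.

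It needs only a routine sentence in the quality control section, such as: "Results were corrected using indium as an internal standard (recovery 93 to 105%); reference water results were within 3% of certified values, blanks were below the reporting limit and blind duplicates agreed within 5%." You can report all 48 samples as below the nickel threshold without reruns.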